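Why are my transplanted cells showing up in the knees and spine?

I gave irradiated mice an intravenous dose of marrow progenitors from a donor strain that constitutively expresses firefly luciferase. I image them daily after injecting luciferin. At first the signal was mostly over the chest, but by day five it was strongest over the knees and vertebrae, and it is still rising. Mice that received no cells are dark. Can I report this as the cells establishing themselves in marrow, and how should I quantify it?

Yes, that is the natural reading. You may have heard warnings about climbing knee and spine signal in cell tracking. They apply to cells loaded with radiometals such as ⁸⁹Zr-oxine, where dead cells release metal that collects in bone. Those PET experiments call for deferoxamine from before injection until the last scan.

Your signal comes from luciferase. The light requires active enzyme and ATP, so it fades when cells die, and there is no bone-seeking label to accumulate. Chelation has no role in your experiment.

Keep the luciferin dose, delay before imaging and animal position constant. Draw regions of fixed size over each knee and the spine, record total flux in photons per second, and subtract the matching values from your mice without cells. Plot each animal over time, and compare a site with itself, because tissue depth affects brightness.

Describe the rise as early engraftment and expansion, since dividing cells pass on the reporter and light alone cannot separate arrival from growth. Flow cytometry of flushed marrow at the endpoint will provide donor cell numbers.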